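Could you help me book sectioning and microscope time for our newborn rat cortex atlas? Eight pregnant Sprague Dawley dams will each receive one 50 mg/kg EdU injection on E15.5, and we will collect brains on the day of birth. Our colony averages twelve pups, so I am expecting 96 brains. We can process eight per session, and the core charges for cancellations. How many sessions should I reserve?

Change the dose before you book. In rats, a single EdU injection above roughly 25 mg/kg can shrink litters by birth, so your colony average may promise brains that never arrive. Give 25 mg/kg instead of adding dams. Doses of 10 to 25 mg/kg label neurons clearly with little effect on litter size, making twelve sessions a reasonable provisional estimate. Because the threshold is uncertain, confirm those bookings only after comparing the first live births with colony records. If litters run small and staining is strong, move toward 10 mg/kg.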